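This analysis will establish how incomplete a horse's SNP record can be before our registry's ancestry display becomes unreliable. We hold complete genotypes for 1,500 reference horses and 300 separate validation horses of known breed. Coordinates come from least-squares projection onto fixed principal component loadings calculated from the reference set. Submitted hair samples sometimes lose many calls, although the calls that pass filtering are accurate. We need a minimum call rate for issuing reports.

The usual approach is to mask known genotypes, and its flaw appears when masking alone supplies the training pairs for a contrastive encoder. Visible calls stay exact, possibly allowing individuals to be matched by fingerprint, so such training should rely mainly on unflagged allele flips. Here the loadings are fixed and nothing learns from the altered records. Masking simply reproduces the loss of data that we want to measure, and we will use it without flipping.

We will first project each complete validation record and assign its breed from the three nearest reference horses. We will then hide 10%, 20%, 40%, 60% and 80% of its markers, with repeated random draws, and recompute coordinates from the observed markers only. Because real failures may concentrate at particular loci, we will also apply missingness patterns taken from submitted samples.

For each breed and level, we will report coordinate displacement and assignment accuracy. The reporting threshold will be the lowest call rate at which accuracy remains within two percentage points of the complete-data value.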